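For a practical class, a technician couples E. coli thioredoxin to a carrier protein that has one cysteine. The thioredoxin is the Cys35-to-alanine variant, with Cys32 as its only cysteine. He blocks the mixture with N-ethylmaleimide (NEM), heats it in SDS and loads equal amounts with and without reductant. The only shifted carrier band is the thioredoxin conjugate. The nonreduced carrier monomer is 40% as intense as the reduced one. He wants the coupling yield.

**Question 1. When can an NEM-blocked gel understate this kind of linkage?**

It can do so when a two-cysteine active site retains a free resolving cysteine next to the intermolecular bond. If that thiol is buried, it may escape NEM and split the bond as the protein unfolds. The gel value is then a minimum, to be checked against co-purification stoichiometry and a mutant lacking that cysteine.

**Question 2. Could that happen in this conjugate?**

It could not. The resolving residue, Cys35, is already alanine, and the conjugate's only two cysteines are bonded to each other. No thiol remains within it to attack the link. Ordinary NEM blocking takes care of the accessible thiols on uncoupled molecules.

**Question 3. What is the yield?**

The standard calculation applies. The linked fraction is 1 − (nonreduced monomer ÷ reduced monomer), or 1 − 0.40 = 0.60. Provided that the bands lie within the stain's linear range, he can report that about 60% of the carrier is coupled, with no further constructs.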